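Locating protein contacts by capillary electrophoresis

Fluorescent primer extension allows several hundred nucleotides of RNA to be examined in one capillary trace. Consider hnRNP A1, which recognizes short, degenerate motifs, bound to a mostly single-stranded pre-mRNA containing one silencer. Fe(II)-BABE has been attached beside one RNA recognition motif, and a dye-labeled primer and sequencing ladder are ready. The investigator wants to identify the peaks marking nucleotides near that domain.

Assemble the cleavage reaction in 9% splicing-competent nuclear extract with 1 mM ATP and 20 mM creatine phosphate, using about 1 µM conjugate for 0.1 µM RNA. Purified components seem preferable because extract scavenges radicals, but a bare transcript lets the conjugate bind and cut at many weak sites, raising the baseline on any detector. Extract proteins probably cover those sites, which can more than repay the lost radicals. Support for this is narrow and qualitative, so collect traces with and without extract, vary the dose, and choose the highest reproducible peak ratios over matched, mock-conjugated cysteine-free controls.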